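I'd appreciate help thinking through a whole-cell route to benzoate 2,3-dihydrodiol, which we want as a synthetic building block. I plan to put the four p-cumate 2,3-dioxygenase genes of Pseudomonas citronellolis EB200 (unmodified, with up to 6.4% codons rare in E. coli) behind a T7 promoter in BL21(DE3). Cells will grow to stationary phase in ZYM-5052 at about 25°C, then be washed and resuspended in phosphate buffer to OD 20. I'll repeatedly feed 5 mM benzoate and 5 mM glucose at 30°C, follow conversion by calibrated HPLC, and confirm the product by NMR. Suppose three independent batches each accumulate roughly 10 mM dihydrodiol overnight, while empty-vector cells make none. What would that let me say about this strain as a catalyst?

Let's start with what the HPLC sees, presumably UV absorbance at a particular retention time. The conjugated dihydrodiol absorbs well, but so do benzoate, some cell metabolites and the hydroxybenzoates formed when the diol dehydrates. If we had no active dioxygenase, we would expect benzoate to persist and the trace to resemble the empty-vector one. If we were making the wrong product, such as the 1,2-dihydrodiol, we would still get a plasmid-dependent peak, so identity rests on the NMR. Our 2,3-diol has three olefinic protons and two on hydroxyl-bearing carbons, the 1,2-isomer has four and one, and hydroxybenzoates are aromatic. With that assignment and a calibrated peak, an impostor at 10 mM is implausible. Any dehydration would make us underestimate production.

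We might also wonder whether the rare codons are holding back translation. They could lower the enzyme level, but up to 6.4% is a modest burden, especially with slow autoinduction at 25°C. To overturn our conclusion, they would have to leave us with almost no working enzyme, and 10 mM product rules that out. Any smaller penalty is simply part of this strain's real performance. It would matter if we claimed an intrinsic enzyme rate, which an overnight whole-cell titre cannot give us anyway, since uptake, oxygen and NADH supply also contribute.

So we could say that the strain is a reproducible resting-cell catalyst for converting benzoate to its 2,3-dihydrodiol, that the activity depends on the introduced genes, and that the native sequences work without codon optimisation. It delivers roughly 1.6 g/L overnight at OD 20 and 30°C with glucose, a useful titre for laboratory preparation. We would calculate yield from the total benzoate fed, and establish enantiomeric purity and absolute configuration before describing the product as a single-enantiomer building block.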